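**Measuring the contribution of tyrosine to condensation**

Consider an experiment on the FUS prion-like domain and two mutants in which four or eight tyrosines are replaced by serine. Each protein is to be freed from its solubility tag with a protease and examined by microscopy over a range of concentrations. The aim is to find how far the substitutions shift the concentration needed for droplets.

The result depends on when the samples are examined. The purified FUS domain can remain clear for some 10 hours after cleavage before droplets appear, probably because nucleation is slow. An inspection at one hour can therefore overestimate a threshold, or make all three proteins seem unable to condense.

Concentrate the proteins while they are still tagged, and prepare a dilution series of each, extending to about 300 µM for the weakly interacting mutants. Add 1 µM protease and seal the samples in their chambers straight away, since drying concentrates the protein. Use a spare aliquot to confirm digestion after about 30 minutes. Then leave the chambers at 20°C until 12 hours have passed since protease addition. The interval must be identical for all three proteins, or a difference in waiting time could pass for an effect of tyrosine.

Because condensation may still be progressing, the values obtained are apparent thresholds. Tabulate the lowest concentration showing droplets for each protein under the heading "12 hours, 20°C", and calculate each mutant's shift from those values.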